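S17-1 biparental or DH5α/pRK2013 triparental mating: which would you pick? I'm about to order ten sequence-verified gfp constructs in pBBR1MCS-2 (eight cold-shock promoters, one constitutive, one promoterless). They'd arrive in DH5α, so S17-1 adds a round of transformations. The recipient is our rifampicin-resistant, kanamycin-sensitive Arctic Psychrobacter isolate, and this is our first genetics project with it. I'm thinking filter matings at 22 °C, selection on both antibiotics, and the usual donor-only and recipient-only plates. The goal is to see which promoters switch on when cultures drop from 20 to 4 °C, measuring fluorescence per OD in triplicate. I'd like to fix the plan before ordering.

On the filter, your plasmid has much the same journey with either donor. S17-1 and pRK2013 supply essentially the same transfer machinery, and the triparental route just adds a step in which the helper enters the DH5α carrying your construct. Transfer may be slower at 22 °C, but that temperature is kinder to an Arctic recipient, and you need only a few colonies per construct.

The uncertain part begins once the DNA is inside Psychrobacter. It has to escape restriction, replicate using an unfamiliar host's proteins, and express enough kanamycin resistance before you plate it. pBBR1 has a broad host range, but its results in Psychrobacter vary from lab to lab, so that doesn't guarantee this isolate, and you have yet to put a plasmid into it. If the replicon fails, all ten constructs fail together with either donor. Your donor-only and recipient-only plates would be properly blank, and so would the mating plates, after you had paid for everything.

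Suppose the plasmid does settle in, and the culture goes down to 4 °C. Translation and GFP maturation both slow, while GFP made at 20 °C lingers, so induction may appear late. Your constitutive and promoterless constructs will help you interpret that, and sampling times can be changed after ordering. The backbone is much more expensive to change.

I would therefore pick triparental mating, which saves the transformations, and hold the order until you have tried it with empty pBBR1MCS-2. Use your planned conditions and plates, with a rifampicin-resistant E. coli recipient alongside to show that transfer worked. Restreak any Psychrobacter colonies on selection and recover intact plasmid from them, since resistance alone could reflect a mutation or an integration.

If the plasmid comes back, order all ten and mate them straight from DH5α. If neither recipient yields colonies, fix the mating and repeat. If only E. coli accepts it, try another backbone, preferably a shuttle vector with a native Psychrobacter replicon, and have the constructs made in the one your isolate maintains.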